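A diagnostic scientist might reasonably expect a dependable PCR target to reveal whether papillomavirus has broken open and joined a human chromosome. But the signal falls only if the damage interrupts that short stretch. A virus opened at another point looks intact, and integration is undercounted.

Researchers who measure RNA–DNA structures called R-loops by digesting them have a similar difficulty. Some loops withstand the enzyme, probably because their displaced DNA strand folds very stably, and are left out. Both methods work well on one variety and are then asked to measure all varieties.

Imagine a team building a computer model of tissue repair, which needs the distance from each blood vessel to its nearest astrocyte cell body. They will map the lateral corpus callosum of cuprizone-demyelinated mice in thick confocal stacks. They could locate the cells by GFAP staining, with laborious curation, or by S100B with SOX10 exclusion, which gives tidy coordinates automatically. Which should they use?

A map drawn from one molecular trait has holes wherever members of the population lack it. Astrocytes without S100B are this map's unnoticed breaks and undigested loops. They are scarce at the callosal midline, but the modest evidence available suggests that they make up as much as a third or so of lateral GFAP-positive cells. Omitting them would lengthen the distances and make vessels seem isolated.

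The team should accept the labour of GFAP, since tidy segmentation cannot locate an unstained cell. They should first verify its coverage at their exact sampling position by co-staining for GFAP, S100B, SOX10 and DAPI. They should then accept a nucleus only when surrounding GFAP is continuous with its cell body or emerging processes, check against blinded manual scoring, and describe the output as distances to GFAP-positive astrocytes.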